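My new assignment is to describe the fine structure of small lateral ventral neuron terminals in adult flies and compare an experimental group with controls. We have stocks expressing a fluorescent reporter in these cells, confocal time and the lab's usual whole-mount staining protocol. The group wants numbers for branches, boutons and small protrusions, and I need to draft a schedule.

Which of those three features would survive our protocol? The branching pattern should. However, the boutons bear numerous fine filopodia in life, and these are lost when the brain is fixed. I could produce handsome images, undercount both groups and miss a real difference. I cannot assume that stronger fixative would help.

So the schedule must be built around fresh brains, handled singly. Each gets dissected in physiological saline without tugging the dorsal surface, placed on poly-lysine with its posterior side facing the lens, and imaged immediately by its own fluorescence. It meets no fixative, detergent or mountant. I will use fast, low-power stacks and start with a limit of about 15 minutes, adjusting that after watching pilot brains for swelling or drifting counts.

This is slow, so I need several days, alternating groups at the same circadian time. Reporter, copy number and temperature must match, because both membrane targeting and temperature may affect remodelling.

I will score the three features separately and blind, reporting filopodia per bouton and per terminal. Each brain counts once.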